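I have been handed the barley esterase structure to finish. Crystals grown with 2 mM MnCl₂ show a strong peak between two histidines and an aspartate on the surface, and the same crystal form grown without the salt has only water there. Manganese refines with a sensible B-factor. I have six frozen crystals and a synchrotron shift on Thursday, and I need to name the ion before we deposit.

My first thought is to confirm manganese at its edge, but a mixture would pass that test. Even a half-zinc site gives a roughly threefold Mn jump. Zinc generally binds these ligands more tightly and can arrive with reagents, labware or protein. A site that needs MnCl₂ could still hold mostly zinc, so the essential thing is to measure it at the zinc edge too.

I will start with emission spectra at about 12 keV from crystals grown with and without the salt. These list candidates without locating them. I will scan every candidate's edge, including zinc regardless.

On one crystal, I will collect low-dose anomalous data at 6.50 and 6.60 keV for Mn and at 9.60 and 9.70 keV for Zn. Any other candidate gets its own pair, such as 7.07 and 7.17 keV for iron.

My anomalous difference maps need common phases and resolution. Heights in σ depend on each dataset's noise, so I will normalize to well-ordered sulfurs:

A = f″(S) × site peak / mean sulfur peak.

Then I will fit A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn) for the occupancies q. At the four Mn and Zn energies, in ascending order, f″ is about 0.5, 3.9, 2.1 and 2.1 electrons for Mn; 1.0, 1.0, 0.5 and 3.9 for Zn; and 0.8, 0.8, 0.4 and 0.4 for S. Manganese still scatters at 9.70 keV, so only a jump identifies zinc.

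If both edges jump, I will report a mixture, with rough occupancies because sulfur peaks are weak and B-factors differ. Naming one metal requires adequate data showing no competitor's jump. Otherwise my assignment stays provisional.

As a check, I will grow the same crystal form with 10 µM ZnCl₂ and 1 mM MnCl₂ and see whether zinc's relative signal rises. Millimolar zinc might precipitate the protein. None of this will reveal the source of any zinc or what binds in barley.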